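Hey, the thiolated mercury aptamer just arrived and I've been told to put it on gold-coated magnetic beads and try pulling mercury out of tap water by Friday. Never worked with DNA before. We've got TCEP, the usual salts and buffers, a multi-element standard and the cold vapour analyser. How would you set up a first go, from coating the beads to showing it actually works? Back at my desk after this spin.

I'd coat the beads overnight and test spiked buffer before tap water. Gold and thiols both capture mercury themselves, so removal alone won't show that the aptamer works.

1. Spin down the DNA, dissolve it to 100 µM in nuclease-free water and freeze spare aliquots.
2. Reduce 1 nmol per mg of beads with a hundredfold excess of TCEP for an hour.
3. Mix with washed beads, raise NaCl gradually to 0.3 M over several hours and rotate overnight.
4. Wash, block with 1 mM mercaptohexanol for an hour if you can borrow some, then wash thoroughly, since leftover TCEP interferes. Treat control beads identically without DNA, and with scrambled thiolated DNA if available.
5. Mix 0.5 mg of beads for 30 minutes with 5 mL of 5 µg/L mercury in 10 mM HEPES, 50 mM sodium nitrate, pH 7. Run triplicates, including no-bead and unspiked controls. Check that your standard contains mercury, and recheck the pH after spiking.
6. Keep the supernatant, rinse, then elute with 10 mM cysteine. Digest all fractions with BrCl or permanganate and persulfate, since cysteine suppresses the cold vapour signal.
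7. Repeat in spiked tap water, left standing to lose its free chlorine.

Success means clearly more mercury eluted than from the controls, with roughly 80 to 120% accounted for overall. If the controls match, report capture by the beads and try a biotinylated aptamer on streptavidin beads next.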